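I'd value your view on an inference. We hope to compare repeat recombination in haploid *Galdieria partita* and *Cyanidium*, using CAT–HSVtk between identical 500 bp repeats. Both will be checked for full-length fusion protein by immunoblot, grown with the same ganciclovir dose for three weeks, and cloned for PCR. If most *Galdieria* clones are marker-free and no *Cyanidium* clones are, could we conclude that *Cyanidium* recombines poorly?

A reviewer's first thought would be that *Cyanidium* doesn't express the marker, but your immunoblot covers that.

The harder problem is that you're viewing two organisms through a filter known to work in only one. The share of rare variants after selection depends both on how often they arise and on how thoroughly everything else is killed. Killing can differ between relatives, so equal doses needn't mean equal selection.

If ganciclovir only slows *Cyanidium*, cells with the cassette will dominate your clones even when recombination is perfectly normal. You would underestimate excision and publish a drug response as a difference in DNA repair. I can't say that *Cyanidium* behaves this way, but *Cyanidiococcus* does: it is only slightly inhibited despite expressing CAT–HSVtk. With the cause unknown, we can't predict which other genera follow suit.

You couldn't draw that conclusion, then, because HSVtk drugs don't transfer dependably across this group. *Cyanidiococcus* needs 5-fluoro-2′-deoxyuridine (5-FdU), which at 10 µg/mL kills most marked cells within seven days, spares wild type and allows marker-free outgrowth at about 21 days. Keep ganciclovir for *Galdieria*. For *Cyanidium*, titrate both drugs on marked and wild-type cells without chloramphenicol, using twofold steps around 10 µg/mL for 5-FdU and including untreated controls. Look at day 7 for death of the marked strain with survival of wild type. Only after you have that separation should you incubate for outgrowth, genotype clones and begin interpreting a shortage of recombinants.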